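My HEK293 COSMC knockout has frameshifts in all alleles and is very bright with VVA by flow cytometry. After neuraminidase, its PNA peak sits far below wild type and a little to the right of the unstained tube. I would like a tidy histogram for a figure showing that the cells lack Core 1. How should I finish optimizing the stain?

Most people would dilute the PNA until the peak overlaps the unstained control. That could erase a real result. HEK293 cells have an apparent spare chaperone for C1GALT1, the supposed pseudogene COSMC2. It works poorly, but probably well enough to leave some Core 1 in a perfect COSMC knockout.

Keep your sensitivity and add C1GALT1-knockout HEK293 cells, which show how much PNA sticks when the synthase itself is gone. Unstained and sugar-competition tubes are worth running, but neither answers that question. Give every line the same neuraminidase treatment, lectin concentration and detector settings, then use the median intensities:

Residual binding = (COSMC knockout − C1GALT1 knockout) / (wild type − C1GALT1 knockout).

Do not read this as the fraction of glycans extended. If it stays above zero across repeats, knock out COSMC2 in your clone with gene-specific guides and see whether the peak drops. That check is worthwhile, as the case for compensation rests on lectin data alone. Your present figure supports "strongly reduced." To claim absence, use a verified synthase knockout or double chaperone knockout.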